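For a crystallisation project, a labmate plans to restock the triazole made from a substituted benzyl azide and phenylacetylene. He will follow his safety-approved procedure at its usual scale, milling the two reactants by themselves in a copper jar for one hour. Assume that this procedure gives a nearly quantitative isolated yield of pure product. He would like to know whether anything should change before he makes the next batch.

Most chemists would simply repeat the existing procedure, and here they would be right.

The time to reconsider is when a milled click reaction over copper metal looks poor after a few hours without additives. A bulky tetraphenylethene pair over mesh behaves that way, yet gives about three times as much product with sodium ascorbate, and over twice as much again when milling with it continues from three hours to eight. A copper jar would not necessarily show the same gains, but a disappointing yield would justify comparing runs with and without ascorbate at both times before giving up on it.

His reaction is essentially complete within an hour, and the yield refers to pure, isolated material. There is almost no product left to gain. Ascorbate would give him something extra to wash out, and a longer run would occupy the mill all day. He should make the next batch in the copper jar for one hour, with no additive.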